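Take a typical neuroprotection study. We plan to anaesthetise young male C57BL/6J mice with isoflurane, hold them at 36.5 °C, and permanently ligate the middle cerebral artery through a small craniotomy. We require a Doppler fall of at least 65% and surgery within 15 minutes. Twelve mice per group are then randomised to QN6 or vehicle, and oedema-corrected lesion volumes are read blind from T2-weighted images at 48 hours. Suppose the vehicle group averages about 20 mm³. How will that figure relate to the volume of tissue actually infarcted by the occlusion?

If that figure turned out to be wrong despite good Doppler readings, temperature control and blinding, the step I would look back to is the craniotomy. Drill heat, dural opening or instrument pressure can injure cortex, and that injury would be bright on T2 and present in both groups. None of your controls separates it from ischaemia.

To change the interpretation, though, it would need to contribute several cubic millimetres. A patch 1 to 2 mm across and half a millimetre deep amounts to roughly 0.4 to 1.6 mm³, and careful surgery often produces less. Much of that would also lie within territory that the ligation infarcts anyway. By contrast, 20 mm³ means a broad area of cortex, and is an ordinary size for permanent distal occlusion in this strain. A few sham animals could measure the surgical contribution, but it is unlikely to be substantial.

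The other possibility is that T2 counts swollen but viable tissue. Swelling is marked at 48 hours, but you are correcting for it. By then a permanent occlusion has largely completed its infarct, and the T2 boundary should follow the dead tissue closely, leaving only modest errors at the margins.

I would take the 20 mm³ as a good estimate of the tissue infarcted by the occlusion at 48 hours, with surgical injury adding roughly a cubic millimetre or less. It is a sound baseline against which to compare QN6.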